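It is easy to mistake the bright spot in Toxoplasma carrying a high-affinity lipid probe for its Golgi. With a strongly expressed probe for the lipid PtdIns4P, the spot can be a cluster of secretory vesicles, probably formed because the probe withholds the lipid from its normal work.

Similarly, calcium released by a flash travels misleadingly slowly along a cell loaded through a pipette, probably because incoming light-sensitive cage recaptures it. In each case, a tool that binds the molecule of interest disturbs the process on display.

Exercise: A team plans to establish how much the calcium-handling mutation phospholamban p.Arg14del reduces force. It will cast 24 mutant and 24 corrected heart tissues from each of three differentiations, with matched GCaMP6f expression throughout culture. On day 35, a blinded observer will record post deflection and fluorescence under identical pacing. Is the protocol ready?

Solution: No group escapes a probe that captures part of the working signal, and matching its dose doesn't match its consequences. Calcium stands where the parasite's lipid stood, with GCaMP6f as its captor. Analogy gives no direction, but in this model the sensor makes mutants stronger, probably by limiting calcium-driven injury, and controls slightly weaker. The team could report a loss near 20% when it is really near 50%.

The protocol must handle GCaMP6f as a partial treatment, tested in both genotypes. Redistribute each set of 24 equally among untransduced, empty-vector and sensor arms, matching vector doses. For each arm calculate R = mean mutant force / mean control force. If R(sensor) / R(empty vector) convincingly exceeds one, the sensor is masking disease. Report the mutation's cost as 1 − R from untransduced tissues.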